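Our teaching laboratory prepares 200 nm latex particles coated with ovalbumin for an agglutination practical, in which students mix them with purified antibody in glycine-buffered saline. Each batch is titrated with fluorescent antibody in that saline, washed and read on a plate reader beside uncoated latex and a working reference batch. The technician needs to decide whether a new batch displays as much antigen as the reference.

These readings arise when antibody reaches exposed ovalbumin. Concentrated serum can hinder that access, making buffer results overoptimistic, but this practical runs in saline, so the routine comparison holds.

1. Divide each reading by the recovered particle concentration, because washing loses latex.
2. Subtract the corresponding uncoated value, because some antibody sticks nonspecifically.
3. Check that both titrations level off, because only saturated readings compare capacity.
4. Accept the batch if its plateau matches the reference within your usual tolerance. No serum test is needed, because these particles never encounter it.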